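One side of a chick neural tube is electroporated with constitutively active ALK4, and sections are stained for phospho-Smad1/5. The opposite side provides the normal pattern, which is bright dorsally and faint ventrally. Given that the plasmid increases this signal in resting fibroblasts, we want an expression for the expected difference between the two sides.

Let native BMP signaling contribute B. Excess ALK4 may occupy shared type II receptors, leaving a fraction f of that signal, while directly contributing D. The treated side reads fB + D, so:

Difference = D − (1 − f)B.

Resting fibroblasts have B near zero and reveal only D. Dorsal tissue darkens whenever the loss exceeds D, so predict each term separately. Supplying more partner should raise f. Therefore, electroporate ACVR2A with and without ALK4. Rescue supports sequestration but cannot prove it, because D might rise too.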